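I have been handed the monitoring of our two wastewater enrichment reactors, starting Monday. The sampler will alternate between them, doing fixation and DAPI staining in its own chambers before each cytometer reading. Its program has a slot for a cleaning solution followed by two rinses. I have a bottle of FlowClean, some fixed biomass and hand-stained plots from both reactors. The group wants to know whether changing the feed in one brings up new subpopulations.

Most people would load the FlowClean undiluted, and with biomass this sticky I am tempted too. But neat cleaner is hardly better than water at clearing cells, and both neat and 10% can shift DAPI patterns. The likely reason is that a little protease and detergent outlasts the rinses and sits with the next sample. I could end up crediting the feed for something my wash did.

So my main decision is to begin at 1%, which means 10 mL of cleaner plus 990 mL of ultrapure water. I will send it through the ports, syringe, chambers and tubing, right up to the cytometer, after each reading. Both ultrapure rinses will follow that same route.

That strength has only limited backing, and I cannot assume it suits sludge. Before Monday I will put about ten pairs of working-density biomass and ultrapure water through the full staining cycle, testing any available isolates separately because species differ. For each pair I need 100 × cells per mL in the blank / cells per mL in the sample before it. I am budgeting for around 1–4%, possibly more with our material. I should not promise anyone 0.1%.

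Good blanks will not tell me whether the cells are being altered. For that I need DAPI versus forward-scatter plots of the same material prepared by hand and run with water-only washes. I will settle on the lowest strength that gets carryover close to its floor without moving patterns beyond replicate variation.

On the day, I will allow three to four hours for counts to settle, using fixed biomass as the reference because live cells in buffer drift. If counts climb while scatter falls, stirring may be breaking up aggregates. Normal cytometer maintenance stays on the calendar.

Finally, I will check every apparent newcomer against the preceding reading. At a few percent of its concentration there, it may simply belong to the other reactor.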